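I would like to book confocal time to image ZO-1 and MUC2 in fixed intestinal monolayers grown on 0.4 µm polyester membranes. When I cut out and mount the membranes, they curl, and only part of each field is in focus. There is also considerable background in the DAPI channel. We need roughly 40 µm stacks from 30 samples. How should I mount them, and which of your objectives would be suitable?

Stain the membranes in their inserts, then cut them out with a fresh scalpel, leaving behind the bonded rim. Quarter any that still curl. Mount cells up in DAPI-free, non-setting antifade under a #1.5 coverslip, pinning the membrane edges beneath a 60 to 100 µm spacer to flatten it without crushing cells, and seal.

The background is probably polyester autofluorescence at 405 nm, so use DRAQ5 for nuclei, with Alexa Fluor 488 for MUC2 and 568 for ZO-1.

The objective to book is a 40x silicone or glycerol immersion, subject to availability, with at least 200 µm working distance. A 40x oil also works, but loses signal with depth.

At 0.5 µm steps and three fields per sample, allow roughly 10 hours. Book one hour with two trial mounts first.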